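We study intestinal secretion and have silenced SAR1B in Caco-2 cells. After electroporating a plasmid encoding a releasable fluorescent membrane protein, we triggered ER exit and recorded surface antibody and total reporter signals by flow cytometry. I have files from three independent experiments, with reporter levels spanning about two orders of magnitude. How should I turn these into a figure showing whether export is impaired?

Make cargo load the figure's horizontal axis. SAR1A may sustain export in modest expressers, which would dominate an overall average and mask trouble in the brightest cells.

Retain all live, reporter-positive singlets with on-scale signals. In each experiment, draw low, medium and high reporter gates on the control, putting its top fifth in high, and copy them to the knockdown. Compute each cell's background-corrected surface-to-total ratio, then plot the knockdown median divided by the control median for every gate. Designate high as the primary comparison beforehand. No cutoff is established, so check that shifting it preserves your conclusion.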